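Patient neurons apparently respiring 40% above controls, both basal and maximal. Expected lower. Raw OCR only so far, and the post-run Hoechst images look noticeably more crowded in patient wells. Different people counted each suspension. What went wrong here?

Most likely the patient wells simply contain more cells, because the two people counted differently. Basal and maximal OCR rising by the same proportion fits that, as do your images. I'd check these in order.

1. Test for unequal seeding by counting intact nuclei in your existing images, using identical settings and several fields per well. Subtract the OCR remaining after rotenone and antimycin, then divide by cell number. About 40% more nuclei would explain the whole gap, and more than that could be hiding your expected deficit. Also compare the maximal to basal ratio (spare capacity), which needs no count.
2. Consider unequal survival or proliferating progenitors and glia, especially if densities looked similar after plating. Staining a sister plate for MAP2, Ki67 and GFAP will reveal a different cell mixture, which normalizing cannot fix.
3. If the increase survives both checks, it may be real, since some stressed neurons respire more. Look at proton leak after oligomycin, and repeat across independent differentiations.

If the nuclei are too clumped to count, use total DNA or protein, remembering that coating contributes protein.

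Next time, have one person count both suspensions in duplicate with a viability dye, remix often while plating, and intersperse the lines across the plate. Seeding two or three densities lets you compare wells with matching final counts.

If these are presenilin-mutant Ngn2 neurons and spare capacity still looks normal, B-27's antioxidants may be masking a deficit. Switch all lines to B-27 minus antioxidants from day 5 and assay through day 20, as the deficit can emerge late. This may not hold for your lines, so check against parallel wells in complete B-27.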